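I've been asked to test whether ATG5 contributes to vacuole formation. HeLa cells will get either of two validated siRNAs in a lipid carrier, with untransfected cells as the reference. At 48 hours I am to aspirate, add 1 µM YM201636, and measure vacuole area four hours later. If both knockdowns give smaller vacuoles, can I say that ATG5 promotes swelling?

Off-target silencing comes to mind first, but agreement between two siRNAs would make that unlikely.

What else would those dishes share? Both have a chemical history that the reference lacks. When remnants of a preparation step reach only one side of a comparison, they can change the treatment itself, and unequal exposure then passes for biology.

In my case the remnant is the carrier. YM201636 can precipitate readily with transfection reagents, by an unknown mechanism, and waiting two days hasn't been shown to prevent it. Both knockdowns could receive less dissolved drug, and I would credit ATG5 with the difference. Nor could I argue that small vacuoles prove proper dosing, when 100 nM is enough for a mild response.

So I'll wash every dish, reference included, at least three times with 2 mL of warm complete medium, and dose them all from one fresh preparation. I'll add transfected vehicle dishes as a background for spotting crystals, and mock-transfected cells, which should swell as much as untransfected ones. Three washes isn't a tested optimum, so if I see crystals or the mock cells fall short, I'll repeat with more.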